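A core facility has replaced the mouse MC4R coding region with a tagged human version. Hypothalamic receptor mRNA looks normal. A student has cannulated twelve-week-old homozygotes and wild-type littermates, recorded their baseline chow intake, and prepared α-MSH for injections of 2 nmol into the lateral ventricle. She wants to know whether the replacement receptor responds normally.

1. The usual test uses one strong dose, which favors a normal result. Why?

Both genotypes approach the same ceiling. If response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose, a k-fold potency loss shows best at √k times the wild-type ED50. Her 2 nmol may be fifty times the informative amount, and even 200 pmol can conceal a defect.

2. What should she inject?

She needs vehicle, a dose near the lowest reliably effective in littermates, and five times that dose. She can start with 2 µL of α-MSH at 20 and 100 pmol/µL, giving 40 and 200 pmol. Evidence for these amounts is thin, so she should pilot three- to fivefold steps. She should inject two hours before darkness and express five-hour intake relative to each mouse's baseline.

3. How should she interpret the outcome?

She should test the genotype-by-dose interaction. A deficit only at the low dose indicates reduced sensitivity, possibly involving the tag. Failure at both calls for a potent synthetic agonist and trafficking checks. Maximal responses throughout mean she must go lower.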